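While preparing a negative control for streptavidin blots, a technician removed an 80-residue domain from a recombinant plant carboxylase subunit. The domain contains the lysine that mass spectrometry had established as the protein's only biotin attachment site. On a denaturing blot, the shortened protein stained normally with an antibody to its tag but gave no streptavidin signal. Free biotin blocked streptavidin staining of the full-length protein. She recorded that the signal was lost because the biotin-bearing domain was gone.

That notebook entry can stand. A big deletion invites a false assignment when the activity could belong to an adjacent segment that stops working once its neighbor is removed. In this protein, the sole biotin site was located independently and lies inside the deleted interval, so no remaining segment carries what streptavidin detects. Finer mapping would add nothing. She should run equal amounts of both proteins side by side, confirm loading and transfer with the tag antibody, and use the shortened version as her negative control.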